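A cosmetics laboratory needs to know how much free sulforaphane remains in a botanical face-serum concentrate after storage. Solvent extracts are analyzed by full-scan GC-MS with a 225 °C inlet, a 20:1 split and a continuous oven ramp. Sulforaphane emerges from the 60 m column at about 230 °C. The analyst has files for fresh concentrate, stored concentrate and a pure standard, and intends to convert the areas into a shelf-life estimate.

The telling detail is elution at 230 °C, which implies several minutes in a very hot column. For roughly first-order conversion to 3-butenyl isothiocyanate (3-BITC), the fraction surviving each zone is exp(−kt), where k rises with temperature and t is residence time.

In this split inlet, or a 290 °C transfer line, t is tiny, so cooling gains little. In the column t is long, so k must be reduced. Hence, hold the oven at 150 °C until sulforaphane has fully eluted, however long this column requires.

Next consider arrival times. A molecule converted in the inlet travels entirely as volatile 3-BITC and joins a sharp, early peak. One converted in the column travels partway as sulforaphane. Because conversion points vary, these molecules form a broad hump preceding sulforaphane.

It follows that the early peak alone understates the loss. Trace m/z 113 throughout the standard's run, and only when no hump remains, estimate from peak areas:

Degradation (%) = 100 × A(3-BITC) / [A(3-BITC) + A(sulforaphane)].

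Aim below 1%, then recalibrate and rerun the extracts. Column losses are not well quantified, so gauge yours by comparing both programs against an internal standard.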